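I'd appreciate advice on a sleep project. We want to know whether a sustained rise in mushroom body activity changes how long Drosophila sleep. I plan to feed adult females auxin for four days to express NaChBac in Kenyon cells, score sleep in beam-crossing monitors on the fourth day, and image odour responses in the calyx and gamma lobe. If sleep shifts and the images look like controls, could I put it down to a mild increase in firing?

Those images arise from calcium binding an indicator, and calcium can get in without any spikes. On your four-day schedule, NaChBac strongly suppresses Kenyon cell spiking and impairs odour learning while leaving calyx and lobe responses looking normal. You could easily credit a sleep change to extra firing in cells that can barely spike.

On the day you score sleep, make somatic whole-cell recordings in vivo from expressing females and from auxin-fed females without the channel. From roughly −60 mV, deliver one-second pulses spanning −40 to +100 pA at 10 pA intervals. Count the small, fast spikes, verify them visually, ignore the slow plateaus, and compare counts at each current.

If patching is out of reach, image the somata and average ΔF/F across several odours and all cells, silent ones included. A fall points to a deficit. A normal or increased value cannot establish normal or increased firing, because synaptic input and non-spiking calcium entry also feed it.

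Plan around reduced spiking, and let the day-four counts determine how you describe the sleep result.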